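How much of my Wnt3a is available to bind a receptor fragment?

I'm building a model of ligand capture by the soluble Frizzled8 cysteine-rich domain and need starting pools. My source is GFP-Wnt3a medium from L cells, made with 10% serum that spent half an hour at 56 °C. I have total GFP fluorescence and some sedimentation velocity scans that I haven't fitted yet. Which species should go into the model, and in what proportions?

Most people would start with a single pool of afamin-bound Wnt3a. However, your 56 °C step compromises that serum carrier, so expect a reduced 7 S pool and a majority of high-molecular-weight assemblies. These hold roughly half the signal even without heating.

Fit c(s), subtract background from nonexpressing cells, and set two pools from the areas of the 7 S peak and everything faster. Count both as potentially available, because the assemblies appear active and Frizzled8 can dissociate them. Check this by co-culturing with cells secreting your fragment and looking for signal near 6.0 S.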